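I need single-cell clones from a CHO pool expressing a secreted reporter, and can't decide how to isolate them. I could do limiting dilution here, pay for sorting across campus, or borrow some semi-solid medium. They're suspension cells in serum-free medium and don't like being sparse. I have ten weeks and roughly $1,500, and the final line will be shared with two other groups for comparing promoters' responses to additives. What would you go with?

I'd use limiting dilution with conditioned medium, since it's cheap and a shared research line doesn't need formal proof of clonality.

- Seed five to ten 96-well plates at 0.5 cells per well in 200 µL of cloning medium with 25 to 50% filtered, log-phase conditioned medium. Recombinant albumin helps survival.
- Mark single-cell wells within a day, keep plates static and humid, and assay supernatants at two to three weeks.
- Expand about twenty clones, then bank three by week eight, with mycoplasma testing.

Choose for normal growth, steady mid-range expression and a pool-like additive response, since the brightest clones may have little headroom.

Borrow the semi-solid medium now and plate it alongside as insurance against poor survival. Sorting is worthwhile mainly if the other groups need documented single-cell deposition.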